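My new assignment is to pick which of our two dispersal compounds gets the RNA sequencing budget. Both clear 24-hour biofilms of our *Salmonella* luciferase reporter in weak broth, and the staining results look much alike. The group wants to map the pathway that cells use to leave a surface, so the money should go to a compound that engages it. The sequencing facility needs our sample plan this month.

Before ordering anything, I must establish which compound needs active cells. With preservative-level azide, both could look metabolism-independent. I'll plan on 6% (w/v) sodium azide for 2 hours, a provisional figure that I'll check by following luminescence overnight across 0.5–10%. Using the lowest dose that maintains background, I'll pretreat, then compare each compound with vehicle under continued azide and after washout. Provided azide itself leaves biomass intact, I'll sequence a compound whose effect disappears and then returns. The powder is potentially lethal, so I'll weigh it under the hood and rinse plates before any acid.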